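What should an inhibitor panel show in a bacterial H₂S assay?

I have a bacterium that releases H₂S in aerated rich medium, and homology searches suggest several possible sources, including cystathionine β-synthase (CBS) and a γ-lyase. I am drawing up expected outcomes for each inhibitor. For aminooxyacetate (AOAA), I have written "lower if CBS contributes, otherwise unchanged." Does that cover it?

Add "higher," and expect it if your CBS hits are annotated as cysteine synthases. Those enzymes, CysK and CysM, remove sulfide using pyridoxal phosphate, which AOAA attacks. Blocking removal while production continues lets more H₂S escape, and neither rich medium nor a low dose rules this out. A true sulfide-producing CBS can still give a decrease.

Measure sulfide per unit cell density with and without 50 μM AOAA, leaving room to detect increases. The evidence is indirect and covers one species, so test whether deleting cysK mimics the drug and complementation restores baseline.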